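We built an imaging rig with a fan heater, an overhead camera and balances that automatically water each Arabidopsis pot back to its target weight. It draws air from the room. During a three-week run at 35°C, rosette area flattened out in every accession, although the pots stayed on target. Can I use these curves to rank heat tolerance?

Growth curves at 35°C reflect the dryness of the air as well as its temperature. Heated room air probably pulls water from leaves faster than roots replace it, even in fully watered pots. Arabidopsis can keep growing at 36°C in humid air, so hold off on ranking.

Humidify the rig to at least 80% relative humidity, log humidity and temperature at rosette level, and rerun all three weeks. That figure is only a starting minimum from limited experience, so first check that your wild type keeps adding leaves.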